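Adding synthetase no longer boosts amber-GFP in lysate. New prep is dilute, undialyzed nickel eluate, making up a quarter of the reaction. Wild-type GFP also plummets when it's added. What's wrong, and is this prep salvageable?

The elution buffer is almost certainly inhibiting the lysate, and the prep is probably salvageable. At a quarter of the reaction, a typical eluate contributes 60 to 125 mM imidazole and 75 mM or more NaCl, enough to explain the wild-type drop.

Desalt or dialyze into something like 25 mM HEPES pH 7.5, 100 mM potassium acetate and 10% glycerol. Then concentrate it until it makes up 5% of the reaction or less, spin out any precipitate and freeze small aliquots.

To confirm, run wild-type GFP with water, elution buffer alone and the exchanged enzyme. If the exchanged prep still inhibits, suspect RNase carryover and add an ion exchange or size exclusion step. If wild type recovers but amber GFP doesn't, titrate the enzyme against any remaining old prep before remaking it.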